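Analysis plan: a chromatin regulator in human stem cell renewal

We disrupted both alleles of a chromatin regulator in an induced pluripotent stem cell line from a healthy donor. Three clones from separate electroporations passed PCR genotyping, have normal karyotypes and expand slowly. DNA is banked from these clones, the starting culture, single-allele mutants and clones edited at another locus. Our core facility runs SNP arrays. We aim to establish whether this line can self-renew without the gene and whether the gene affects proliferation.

A quick report would declare the gene unnecessary for renewal and its loss responsible for slow growth, and both claims could be false. Cutting can produce copy-neutral loss of heterozygosity (LOH) across a chromosome arm, which neither locus PCR nor a karyotype reveals. If that change lets cells tolerate the knockout, separate electroporations will keep recovering it. Both claims will therefore wait for a genome-wide comparison with the parent and edited controls.

1. We will tabulate attempts and recovered clones by genotype. Rare nulls will count as a warning, but plentiful nulls will still be examined.
2. We will array the immediate parent, all nulls and both sets of controls.
3. At markers heterozygous in the parent, we will plot B-allele frequency, the array equivalent of alternate reads over total reads, along each chromosome. Runs moving from about 0.5 to 0 or 1 will be scored as LOH. We will also sequence the target's flanks, since tracts under a kilobase can fall between probes.
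4. We will read copy number from the log R ratio. It stays near zero in copy-neutral LOH, falls with losses and rises with gains.
5. We will compare boundaries and retained haplotypes. Similar LOH rates in controls will point to the procedure. LOH restricted to nulls, particularly with a common haplotype, will suggest selection, although three clones can agree by chance.

Nulls with parental heterozygosity and no other suspect changes will support dispensability in our culture conditions. If every null has extensive LOH, we will report renewal in that altered background only, leaving the parent's requirement open and the growth phenotype confounded.

In that event, we will disrupt both alleles under cover of a removable transgene, verify heterozygosity, remove the transgene and sequence any survivors. We will also compare each existing null with its own add-back. Restored growth would demonstrate a role in that clone's background without showing that the parent tolerates the loss.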